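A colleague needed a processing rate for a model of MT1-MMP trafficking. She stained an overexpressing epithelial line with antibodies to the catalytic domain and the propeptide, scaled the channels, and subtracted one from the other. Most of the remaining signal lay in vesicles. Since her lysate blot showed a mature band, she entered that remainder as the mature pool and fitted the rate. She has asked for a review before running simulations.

The fitted rate is not yet supported. Any precursor whose propeptide was inaccessible in the fixed cells has been counted as mature, inflating the product pool and shrinking the substrate pool. This could explain the entire vesicular remainder. Her blot establishes only that mature enzyme exists somewhere in the lysate.

The essential addition is a line showing precursor alone on a reducing blot, perhaps her mock transfectants. She should put both lines through identical staining and imaging, with at least three independent cultures. For each channel, she should measure 3D Pearson correlation with a vesicle marker and 100 × SD / mean in summed cytoplasmic images, excluding nuclei.

Should the channels still differ without detectable cleavage, the remainder cannot be assigned an isoform and must come out of the model. The same holds if no suitable line exists. A difference confined to cleaving cells would justify confirming and measuring the pools on vesicle blots, then refitting.

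Hidden epitopes are an inferred explanation with narrow evidence, so she should also exclude nonspecific staining in a knockout.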